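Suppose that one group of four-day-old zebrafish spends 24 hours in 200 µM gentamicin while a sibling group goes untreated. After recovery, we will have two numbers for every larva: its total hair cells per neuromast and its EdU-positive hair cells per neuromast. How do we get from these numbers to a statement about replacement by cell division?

A hair cell scores positive if its precursor replicated DNA while EdU was available and it then differentiated and survived until fixation. Growing controls also produce such cells. For a labeling window w, the signal is therefore:

D(w) = mean labeled hair cells per neuromast in treated larvae − the same mean in controls.

Regrowth needs no label:

R = hair cells per neuromast after recovery − the group's mean at washout.

Fix some larvae at washout to obtain that baseline. Since D depends on the window, a positive R does not require a positive D. In practice, the intuitive window, starting at washout, can give little or no D despite regrowth. That comes from bench experience, and the equations do not tell us its cause.

It follows that w should be chosen by measurement. In wild types, obtain D for 24 hours of EdU during exposure and for 24 hours from washout, each with a 48-hour chase. Use whichever shows an increase, or both together if both do. If neither does, confirm killing, regrowth and EdU detection. When this comparison is impractical, give EdU with the gentamicin, chase for 48 hours, and interpret D as extra hair cells from precursors labeled during exposure.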